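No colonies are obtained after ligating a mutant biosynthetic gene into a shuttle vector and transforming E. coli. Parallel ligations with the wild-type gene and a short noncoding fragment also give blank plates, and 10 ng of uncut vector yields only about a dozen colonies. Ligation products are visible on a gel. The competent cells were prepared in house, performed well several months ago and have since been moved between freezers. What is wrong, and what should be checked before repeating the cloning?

The cells have almost certainly lost competence, probably by warming during the move. A dozen colonies from 10 ng is about 10³ per µg if everything was plated, whereas cloning needs at least 10⁶ and preferably 10⁷. At that efficiency even good ligations give blank plates, so nothing yet implicates the mutant gene.

Before repeating the cloning, check the following:

1. Transform 0.1 to 1 ng of a trusted supercoiled plasmid, such as pUC19, into both these cells and a known good batch. Poor results with only the old cells confirm the diagnosis.
2. Transform the uncut shuttle vector into the good cells. If it alone performs badly, check its concentration and integrity on a gel, and confirm that the plates contain the right antibiotic at the right concentration.
3. If everything performs badly, check the plates and protocol. Typical conditions are 30 minutes on ice, 30 to 45 seconds at 42 °C and an hour in SOC, with recovery particularly important for kanamycin.

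Replace failed cells with bought or freshly prepared ones, stored in single-use aliquots at −80 °C. The existing ligations are probably still usable if they were frozen, so try 2 to 5 µl per 50 µl of cells, alongside a vector-only ligation, before remaking anything.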